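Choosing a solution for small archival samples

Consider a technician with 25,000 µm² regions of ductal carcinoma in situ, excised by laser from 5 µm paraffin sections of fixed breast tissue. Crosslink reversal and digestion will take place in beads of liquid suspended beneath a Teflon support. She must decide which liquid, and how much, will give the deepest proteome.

The best starting point is buffer alone: 13 µL of 25 mM triethylammonium bicarbonate per region. Although dodecyl maltoside is customary for scarce samples, identifications in this geometry tend to decline as its concentration rises, beginning with small additions. The likely reason is that there is little adsorption to prevent, while detergent also lowers the tension holding the liquid. Adding it after heating does not avoid the penalty. Because findings differ among laboratories, verify the choice with at least five matched regions per condition, always including a detergent-free group.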